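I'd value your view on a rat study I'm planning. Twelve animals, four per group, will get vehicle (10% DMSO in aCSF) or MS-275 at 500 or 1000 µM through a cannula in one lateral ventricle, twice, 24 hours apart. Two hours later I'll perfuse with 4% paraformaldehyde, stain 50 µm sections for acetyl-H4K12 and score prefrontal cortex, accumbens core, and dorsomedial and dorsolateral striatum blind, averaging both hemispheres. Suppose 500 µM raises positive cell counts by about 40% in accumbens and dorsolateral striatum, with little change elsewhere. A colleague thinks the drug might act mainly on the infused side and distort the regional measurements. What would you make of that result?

Vehicle and drug animals share the cannula, DMSO, infusion schedule and tissue processing, so effects of injury and solvent should largely cancel within each region. Drug exposure does not necessarily cancel between sides or regions, which makes the colleague's suggestion reasonable. A unilateral infusion can give higher concentrations near that ventricle, even though CSF flow spreads the drug further.

The question is how much that asymmetry could change the reading. Averaging both hemispheres equally still gives a valid bilateral mean. Even in the extreme case of no contralateral response, a 40% average would represent an increase of about 80% on the infused side. Asymmetry would therefore dilute a local effect, and could hide a small one, but would not create an increase over vehicle. The pattern also argues against simple proximity as the whole explanation. Dorsomedial striatum borders the ventricle and should be well exposed, yet it changes little while the more distant dorsolateral striatum responds. Limited delivery remains more plausible for prefrontal cortex.

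Comparing regions also assumes that a positive cell count responds similarly everywhere. A region where most nuclei already exceed the threshold could gain acetylation without gaining many positive cells. That would require vehicle counts near the ceiling, which can be checked in the same sections. It could qualify the unchanged regions, but would not undermine the increases.

The result is best read as it stands: 500 µM MS-275 increases the number of acetyl-H4K12-positive cells in accumbens core and dorsolateral striatum, consistent with HDAC inhibition there, with no clear change detected elsewhere. With four rats per group, the 40% is approximate, and the other regions are not shown to be insensitive. Recording each hemisphere separately before averaging would settle the colleague's question at no extra cost, and the design need not change.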